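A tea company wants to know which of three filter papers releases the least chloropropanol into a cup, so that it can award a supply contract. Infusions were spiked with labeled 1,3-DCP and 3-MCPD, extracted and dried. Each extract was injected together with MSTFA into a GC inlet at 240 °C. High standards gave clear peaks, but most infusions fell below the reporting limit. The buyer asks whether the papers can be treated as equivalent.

The inlet is more than 100 degrees above MSTFA's boiling point of about 130 °C. That matters because area = response factor × amount × Y, where Y is the fraction both silylated and transferred. At fixed noise, the reporting limit therefore scales as 1/Y. A hot liner probably loses reagent early, lowering Y and possibly hiding differences between papers. Labeled ratios cancel Y but cannot restore a missing peak.

Raise Y before ranking the suppliers. Measure it as co-injection area divided by the area of an equal amount of fully reacted standard, heated 1:1 with MSTFA for 60 minutes at 70 °C in an unpierced vial. Inject about four replicates at 100 °C and at settings on either side, choosing by the limiting analyte's yield and precision.

Expect Y of roughly 0.4. A ramp from 60 to 250 °C at 2 °C/s, with 120 seconds splitless, may reach roughly 0.5 to 0.8. Experience elsewhere is mixed, so verify the gain with low-level infusion spikes. Then recalibrate, rerun the extracts and compare the papers.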